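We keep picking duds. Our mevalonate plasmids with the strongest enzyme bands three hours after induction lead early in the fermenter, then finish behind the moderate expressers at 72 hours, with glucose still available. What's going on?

Your screen is probably reading too early and selecting for burden. A strong band at three hours rewards fast expression, while the 72-hour titre depends on cells staying productive. Enzyme levels can diverge by stationary phase, and plasmid expression can fade even under antibiotic selection. Heavy expression also drains the cells' resources and gives any cell that loses or breaks the plasmid a large advantage.

Takeover by nonproducers is my first suspect. Plate early, middle and final samples with and without antibiotic, then retest about ten late colonies in fresh medium. Fewer resistant colonies means plasmid loss, while resistant nonproducers suggest mutation in the construct or, in a T7 host, the polymerase. Lower copy number and tighter repression in the seed train help both, as does replacing ampicillin if you use it. Integration is the fallback.

If late colonies produce normally, the cells probably stalled physiologically. Compare soluble and insoluble fractions over time, since a thick band can be aggregate, and check acetate. Aggregation calls for less inducer and 25 to 30 °C, while acetate reaching several grams per litre calls for a glucose-limited feed. HMG-CoA accumulation is also toxic, so if gentler induction fails, increase reductase relative to synthase.

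For the next round, check whether your enzymes actually fade by running three-hour and early stationary samples side by side, loading equal soluble protein. If you can only take one, take the later. Carry the moderate expressers forward and make the final ranking on titre and production between 48 and 72 hours, after passaging candidates for as many generations as the seed train and fermenter require.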